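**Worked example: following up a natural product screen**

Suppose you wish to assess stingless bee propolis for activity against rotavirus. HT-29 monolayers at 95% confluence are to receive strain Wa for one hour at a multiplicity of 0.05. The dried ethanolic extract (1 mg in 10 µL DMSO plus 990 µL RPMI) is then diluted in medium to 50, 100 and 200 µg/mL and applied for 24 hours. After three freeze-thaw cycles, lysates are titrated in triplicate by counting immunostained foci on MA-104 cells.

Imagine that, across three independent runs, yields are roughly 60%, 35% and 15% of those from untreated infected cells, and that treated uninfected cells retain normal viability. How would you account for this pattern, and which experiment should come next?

DMSO rises with the dose and is absent from the untreated control. However, the stock is 1 mg/mL in 1% DMSO, so the cultures receive only 0.05%, 0.1% and 0.2%. These routinely tolerated levels are very unlikely to cut rotavirus yield by 40% to 85%.

With viability normal, the pattern indicates dose-dependent antiviral activity of the extract, halving yield at roughly 70 µg/mL. Because treatment follows adsorption, it probably affects intracellular replication, assembly or, at this low multiplicity, the infectivity and spread of progeny.

Next, run a time-of-addition experiment with matched vehicle wells, treating before, during and at intervals after adsorption, alongside direct incubation with virions, to locate the affected step.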